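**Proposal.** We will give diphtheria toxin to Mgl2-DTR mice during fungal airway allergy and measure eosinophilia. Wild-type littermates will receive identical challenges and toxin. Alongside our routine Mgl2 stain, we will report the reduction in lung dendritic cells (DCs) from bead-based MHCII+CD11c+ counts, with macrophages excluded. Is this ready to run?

**Review.** Effects of the toxin itself are the obvious concern, but your controls receive it too.

I also considered that your count covers several populations, since a loss can disappear from such a figure if something else grows enough to replace it. That happens with repeated CD11c-directed depletion in allergic lung. CD64+ inflammatory DCs can fully offset the missing conventional DCs, so success there has to be judged on XCR1+ cDC1s and Mgl2+ cDC2s.

Your receptor, however, is driven by Mgl2, and Mgl2-directed depletion does lower total lung DC numbers in this model. The total can therefore show the reduction you want to report. Keep the panel, calculate 1 − (mean treated count / mean control count), and run the experiment as written.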